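A signal that collects several things will exaggerate whichever one you label it with.

Telomere measurements are a good example. The DNA fragments sized on a gel contain both the chromosome's terminal repeats and a stretch of adjoining sequence. In mice that stretch is so long that short telomeres can read two or three times their length unless it is subtracted.

Likewise, the fluorescence of a dye-treated batch of virus-like particles can come mostly from stray cellular vesicles. Optimising for a brighter batch may leave most of the desired particles without detectable label. In neither case does a stronger signal fix the attribution.

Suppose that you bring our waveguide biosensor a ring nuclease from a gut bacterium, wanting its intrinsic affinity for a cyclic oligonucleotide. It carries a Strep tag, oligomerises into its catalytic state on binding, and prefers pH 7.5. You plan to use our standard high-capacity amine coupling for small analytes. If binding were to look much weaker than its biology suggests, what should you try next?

Before adding protein for a bigger response, ask what the fitted dissociation rate includes. True release corresponds to the telomere repeats or the labelled particles. The surplus could be ligand cleaved by closely spaced subunits and washed off as products, making a good binder look poor. We suspect this because one related enzyme shows much weaker binding on crowded SPR chips, probably through turnover, and no evident tightening from assembly.

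There is no standard offset to subtract, as there roughly is for mouse telomeres, so we recommend loading less. Book six surfaces, coupled from 1 µM to 30 nM protein in twofold steps, and bring a non-cleavable analogue whose stability you have checked by HPLC. A fully 2′-fluoro version suits enzymes that use the ribose 2′-OH for attack. Run both ligands throughout. With turnover, only the native KD should decrease as loading falls. Continue until it levels off, then check that value against the analogue before reporting it.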